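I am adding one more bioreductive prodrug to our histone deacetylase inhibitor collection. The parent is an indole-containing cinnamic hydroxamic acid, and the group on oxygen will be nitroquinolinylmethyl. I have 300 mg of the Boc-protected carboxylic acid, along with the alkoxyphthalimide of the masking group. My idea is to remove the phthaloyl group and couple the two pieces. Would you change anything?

Keep your route. Reagent instability forces a different order when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, whose hydroxylamine decomposes. In that case you would build the protected hydroxamic acid and then alkylate it with the corresponding chloride. Yours is nitroquinolinylmethyl, whose hydroxylamine couples normally.

Release the alkoxyamine with hydrazine, remove the phthalhydrazide and excess hydrazine, and combine it with your acid, PyBOP and triethylamine in THF. You can anticipate roughly 60–90% for the coupling, with the oxygen linkage already secured. Then take off the Boc groups and purify as you normally would.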